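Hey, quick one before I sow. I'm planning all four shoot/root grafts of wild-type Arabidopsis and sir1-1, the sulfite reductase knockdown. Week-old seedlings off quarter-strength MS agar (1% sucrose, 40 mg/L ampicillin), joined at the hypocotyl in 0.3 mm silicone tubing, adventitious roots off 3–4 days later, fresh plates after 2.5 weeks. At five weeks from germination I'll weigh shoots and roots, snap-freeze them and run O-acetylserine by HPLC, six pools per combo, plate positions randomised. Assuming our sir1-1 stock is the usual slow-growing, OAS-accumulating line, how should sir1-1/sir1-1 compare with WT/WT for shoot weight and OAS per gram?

Let's start with what sets the two readouts. Sulfite reductase supplies the sulfide that combines with OAS to make cysteine. When we restrict that supply, growth slows and OAS accumulates. A sir1-1 self-graft has the bottleneck in both halves, so there is no wild-type tissue to rescue it.

Could grafting and plate culture hide that? Both self-grafts get the same cut, tubing and medium, and we harvest about four weeks after surgery, well beyond the acute wound response. Sucrose may help the mutant a little, and limited nutrients may restrain the wild type. To lose the OAS contrast, though, we would need the wild type to become properly sulfur-starved. Quarter-strength MS supplies roughly 0.4 mM sulfate and we renew the plates, so at ordinary planting density a narrowed gap is much likelier than an erased one. Slower healing in the mutant would only widen the weight difference.

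Then we should ask whether the HPLC could give us a difference that isn't there. The usual derivatisation detects OAS through its free amino group, which is lost when OAS rearranges to N-acetylserine at neutral or alkaline pH. Snap-freezing, cold acidic extraction and prompt derivatisation limit that loss, and it should be proportionally similar in both genotypes. If the mutant accumulated no extra OAS, we would see roughly equal values per gram, because smaller shoots contribute less OAS along with less mass.

So we expect sir1-1/sir1-1 to have clearly lighter shoots and more OAS per gram fresh weight than WT/WT. The ratios may differ from those in ungrafted plants, but the directions should hold, giving us sound baselines for the two reciprocal grafts. Go ahead and sow.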